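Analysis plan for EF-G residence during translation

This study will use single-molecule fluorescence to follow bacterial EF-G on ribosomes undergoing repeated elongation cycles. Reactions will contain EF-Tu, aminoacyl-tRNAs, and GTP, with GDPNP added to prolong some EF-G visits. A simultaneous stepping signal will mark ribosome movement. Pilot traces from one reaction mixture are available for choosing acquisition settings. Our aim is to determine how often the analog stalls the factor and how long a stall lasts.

The GTP supplied for EF-Tu is also available to stalled EF-G. The bound factor appears to exchange GDPNP slowly, leaving once it captures and hydrolyzes GTP but remaining if it captures analog again. Raising the analog share can therefore lengthen stalls severalfold, and one mixture cannot establish an intrinsic lifetime.

1. We will measure GDPNP:GTP ratios of 1:8, 1:2, and 3:1 at constant total nucleotide, alongside a GTP-only control. This series provides the central test.

2. We will project dwells from the pilot using τ ≈ τ0(1 + aR), where R is the ratio, 1/τ0 is the analog's dissociation rate, and a is its relative capture efficiency. Because this guide is unvalidated, we will take a = 1 and allow a twofold margin.

3. Movies will last several minutes, with a target bleaching lifetime ten times the longest expected lifetime. Remaining bleaching will be corrected using 1/τ = 1/τobserved − 1/τbleach.

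4. We will time productive visits from step to departure. Unproductive visits will be analyzed separately because they dilute the slow fraction.

5. Each condition will receive its own maximum-likelihood fit to p(t) = (f/τslow)exp(−t/τslow) + ((1−f)/τfast)exp(−t/τfast), with truncated events censored. We will neither share τslow across ratios nor equate f with the analog fraction.

6. We will compare both parameters and their confidence intervals across ratios. An increase confined to f will be read as consistent with departure while analog is bound. An accompanying increase in τslow will support exchange, and each lifetime will then be reported with its ratio. Since this evidence is indirect, we will check long events for fluorescence gaps suggesting protein replacement.

7. We will choose the ratio for later work by counting complete long events per movie, because longer stalls and bleaching can offset a higher slow fraction.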